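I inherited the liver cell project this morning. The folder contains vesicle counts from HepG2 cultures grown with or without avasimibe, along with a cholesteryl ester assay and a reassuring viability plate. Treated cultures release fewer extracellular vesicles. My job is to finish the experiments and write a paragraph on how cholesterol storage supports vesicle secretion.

Can I blame storage yet? Avasimibe also lowers glucosylceramide synthase activity in activated human T cells, and I don't know whether HepG2 behaves likewise. I need plasma membrane hexosylceramide over ceramide, divided by the vehicle value for each batch. Repeatedly getting less than one would worry me. Above all, I need vesicle counts with pactimibe, at equivalent ester depletion, and with a synthase knockout. Borrowing D-PDMP won't settle anything, given its side activities. If only the knockout mimics avasimibe, I'll favour the synthase. If only pactimibe does, and sphingolipids hold steady, I can write that paragraph.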